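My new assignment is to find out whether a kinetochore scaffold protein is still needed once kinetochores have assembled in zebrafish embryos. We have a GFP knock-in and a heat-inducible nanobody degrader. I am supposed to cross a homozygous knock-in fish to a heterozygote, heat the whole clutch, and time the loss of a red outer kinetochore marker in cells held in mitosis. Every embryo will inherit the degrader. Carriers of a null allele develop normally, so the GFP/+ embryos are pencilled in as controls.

The healthy null carriers answer a different question. Their kinetochores are made from subunits that stay put. A heated GFP/+ embryo may have subunits removed from kinetochores it has already built, and the untagged protein may not hold the rest together. For cohesin, this kind of loss can give about half the full defect. If my scaffold is similar, I would badly underestimate its role.

So the cross has to change first, to give me embryos that lose no scaffold at all.

1. I will use a parent with a single copy of the degrader, so that half the clutch lacks it, and heat everyone alike.
2. GFP/GFP embryos with the degrader will be the full-loss group. The mother must be the homozygote, so that she deposits no untagged protein.
3. GFP/GFP siblings without the degrader will be the negative control.
4. GFP/+ embryos with the degrader will be a second experimental group, read against GFP/+ siblings without it.
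5. Heated embryos with the degrader and only untagged scaffold will reveal toxicity. Uninduced null/+ embryos will cover dosage.
6. I will verify that the marker loads normally, define its loss before looking at genotypes, and start with about 30 embryos per group, each contributing one summary time.
7. Once I have seen that the negative, toxicity and dosage controls agree, I will test each degraded group against its matched siblings with a Mann-Whitney test.
8. For confirmation, I will plan TEV-cleavable versions at two positions. An intermediate defect with both removal methods would be hard to blame on cleavage fragments.

I should not assume the outcome. The support comes from one protein in one fly tissue, and other groups' findings are mixed. A scaffold that exchanges rapidly could well be protected by the wild-type allele, and step 4 is how I will check.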